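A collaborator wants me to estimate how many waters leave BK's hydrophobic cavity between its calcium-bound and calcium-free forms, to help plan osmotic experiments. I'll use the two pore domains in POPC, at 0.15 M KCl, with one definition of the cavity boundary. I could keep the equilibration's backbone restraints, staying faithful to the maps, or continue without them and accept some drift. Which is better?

The first option fixes the walls of a container whose contents I'm measuring. That would be harmless if contents changed only in proportion to volume, but a liquid confined by surfaces that it wets poorly can retreat abruptly after a tiny change in them. Some of the drift may therefore be the effect itself.

For calcium-free BK it is. A couple of ångströms of relaxation brings the inner helices together, swings hydrophobic side chains inward and displaces most of the water. Preventing that would give me two full cavities, and I'd report far too small a loss.

I'll take the second route, since restraints leave the calcium-free pore as wet as an open one. Both systems get 50 ns restrained to fill, then at least 200 ns fully released with no field. I'll average only after water counts and opposite-helix distances plateau. Before sending the difference, I'll check that compaction is modest, recurs in independent runs and spares the open pore, and that no lipid tails are displacing the water.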